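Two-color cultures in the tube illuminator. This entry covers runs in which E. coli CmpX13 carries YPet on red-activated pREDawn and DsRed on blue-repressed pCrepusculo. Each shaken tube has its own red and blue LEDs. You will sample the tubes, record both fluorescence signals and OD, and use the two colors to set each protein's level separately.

1. Replace pREDawn with pREDusk for independent control. Beside pREDawn, DsRed per OD is lower without red light than with it, although no link is designed. The cause is unsettled.
2. Reverse your red schedule, because red turns pREDusk off. Expect roughly sevenfold lower maximal output.
3. Keep blue moderate, since very strong blue may trigger either red circuit.
4. Cross red and blue intensities from zero to your working maximum, reading both reporters to reveal any crosstalk.
5. Keep pREDawn only if you need it and, in triplicate grids, each reporter follows only its own color.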